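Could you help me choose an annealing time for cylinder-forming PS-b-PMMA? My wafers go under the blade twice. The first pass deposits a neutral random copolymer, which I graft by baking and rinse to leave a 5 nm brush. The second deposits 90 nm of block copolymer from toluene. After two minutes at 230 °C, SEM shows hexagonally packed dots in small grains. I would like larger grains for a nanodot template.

Two blade passes deserve special treatment when both leave block copolymer on the wafer. Each layer can then apparently form its own domains before the two mix, fixing an orientation that one thick coat would not adopt. Your first pass leaves only a grafted random copolymer, which does not microphase-separate and simply makes the substrate neutral. All your block copolymer arrives at once, so treat it as an ordinary 90 nm film.

Cleave one wafer and anneal pieces at 230 °C for 2, 5, 20 and 60 minutes under nitrogen or vacuum. Cool them all in the same way. Image several fields on each piece at a fixed magnification, and extract grain size with the same analysis throughout.

Expect the grains to grow with diminishing returns, and choose the shortest time that meets your needs. If growth is too slow, repeat at a modestly higher temperature while watching for dewetting or degradation. Before transferring the pattern, take a routine cross-section to confirm that the cylinders reach the brush.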